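If a protein still pulls down RNA after washing in the strong detergent Empigen, you might hastily conclude that it touches the RNA directly. It needn't. The exon junction complex, which is left on RNA during splicing, locks shut around it, and the whole assembly survives, including a subunit held only through its partners.

You could misjudge preserved milk too. Ethanol damages bacteria, so an enzyme added to digest host DNA ought to consume theirs as well. Yet enough can remain to reveal rare organisms, for unexplained reasons. These cases share no known mechanism, but in each, something detectable persists through a step expected to remove it.

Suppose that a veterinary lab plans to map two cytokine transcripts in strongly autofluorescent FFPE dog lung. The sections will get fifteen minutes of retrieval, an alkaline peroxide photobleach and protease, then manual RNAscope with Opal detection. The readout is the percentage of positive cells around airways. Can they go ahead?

Ask why the bleach comes so soon. Presumably they expect it to wreck the amplification trees, just as we expected the detergent to dismantle the complex and the enzyme to destroy the DNA. But in human kidney tumor, on limited evidence, those trees survive well enough to count. It is bleaching before hybridization that hurts, probably by degrading RNA. We should suspect that this plan will miss positive cells.

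I'd have them hybridize, finish all three AMP steps, and only then bleach, before adding the vulnerable HRP and dyes. That means fresh 4.5% peroxide and 24 mM sodium hydroxide in PBS, thirty minutes on a lightbox, and thorough rinsing. Because both tissue and manual handling are new, they should first compare adjacent sections with and without bleach, looking for lower background, steady canine PPIB counts and a blank negative control.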